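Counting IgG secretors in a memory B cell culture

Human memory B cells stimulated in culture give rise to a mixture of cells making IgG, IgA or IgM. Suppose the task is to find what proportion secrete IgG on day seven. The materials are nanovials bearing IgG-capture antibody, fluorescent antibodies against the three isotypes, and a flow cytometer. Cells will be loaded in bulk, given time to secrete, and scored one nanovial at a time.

The usual precaution is to load on ice, yet nanovials holding IgM-positive cells still acquire IgG signal and can be miscounted as secretors. Chilling must therefore be paired with blocking. Bring the cell suspension to 25 µg/mL soluble anti-IgG, then add the nanovials without washing the cells. After cold loading, rinse on a strainer, since leftover blocker could compete for IgG secreted on warming. Capture for about 30 minutes at 37 °C. The treatment reduces background but leaves some, so count as secretors the cells that exceed the IgM- or IgA-positive cells in that sample.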